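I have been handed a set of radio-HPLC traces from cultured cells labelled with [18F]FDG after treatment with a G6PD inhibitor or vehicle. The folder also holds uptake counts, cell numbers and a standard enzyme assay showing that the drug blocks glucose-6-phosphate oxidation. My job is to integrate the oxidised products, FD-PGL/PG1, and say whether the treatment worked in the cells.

A quick verdict would score a larger peak as failed inhibition, or as more glucose passing through the pathway. I can infer neither. DHEA and G6PDi-1 can push up both uptake and FD-PGL/PG1, although silencing G6PD brings that metabolite down and silencing H6PD hardly moves it. The assay in the folder used the natural substrate, so it doesn't even tell me which direction to expect.

I'll start by dividing the FD-PGL/PG1 area by the total peak area, counting peaks at least five times background, and multiplying by uptake per cell. If FDG-1-phosphate has climbed too, I'll suspect a wider metabolic change.

Interpreting those numbers will take two more experiments. I need lysate rates for FDG-6-phosphate beside glucose-6-phosphate, each with drug and vehicle. Above all, I need to label intact cells after silencing G6PD and H6PD individually, with both proteins checked by blot at roughly 72 hours. Only a fall there lets me tie the peak to an enzyme.

The evidence is sparse and other groups' findings vary, so I'll verify the pattern in our cells.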